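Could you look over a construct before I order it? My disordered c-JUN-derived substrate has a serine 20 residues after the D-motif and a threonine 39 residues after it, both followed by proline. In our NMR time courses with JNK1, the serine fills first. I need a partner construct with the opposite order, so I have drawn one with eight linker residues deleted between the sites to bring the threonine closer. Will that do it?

Probably not. Within roughly 13 to 43 residues downstream, acceptor and neighbouring sequence largely set the rate, so your threonine would gain little.

Keep the spacing, match the flanks, and make two versions differing only by exchange of serine and threonine. Serine should lead in each. If unequal flanks must stay, move them with their acceptors. Keep both sites downstream, because upstream ones may never finish.

Clean reversal remains an inference, and other labs report mixed results. Measure both rates in both versions to confirm that the leader changes.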